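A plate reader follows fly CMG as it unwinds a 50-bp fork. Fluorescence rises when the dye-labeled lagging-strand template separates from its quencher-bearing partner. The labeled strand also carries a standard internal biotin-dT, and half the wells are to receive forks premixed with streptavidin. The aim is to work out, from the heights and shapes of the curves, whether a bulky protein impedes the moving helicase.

Load CMG first, attach traptavidin second, and supply ATP last. The reason follows from what generates fluorescence. For one round of unwinding:

Signal above background ∝ fraction loaded × fraction of loaded forks unwound.

The ratio between wells with and without protein therefore measures passage only if loading is equal. Premixing can halve the signal, probably by crowding the loading site, although that mechanism is inferred from the order of addition. Loading on bare DNA makes the first factor cancel.

The second factor is informative only while the obstacle stays attached. Streptavidin escapes from standard biotin-dT in duplexes despite holding on to single strands. Traptavidin releases biotin about ten times more slowly.

1. Expose protein-bound duplex forks to free biotin without CMG, matching the run's length and temperature. If a gel shows substantial loss, use a PEG4 spacer or, for long runs, covalent attachment with a long linker far from the junction.
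2. Incubate 5 nM bare fork, 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C.
3. Add excess traptavidin. Try 5–10 minutes, confirming saturation by gel shift.
4. Add 2.5 mM ATP with excess free biotin and single-stranded competitor to prevent further loading. Record at 30°C for 10 minutes.
5. Stop an aliquot with 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor, and run it unheated on a native gel. Bypass releases the labeled strand with protein attached. The shifted fraction should match a control lacking free biotin.
6. Compare helicase-first, roadblock-first and roadblock-free wells, since not every geometry suffers. Inhibition confined to roadblock-first wells indicates a loading defect. Include a leading-strand roadblock, which should inhibit strongly.

If the curve still lags, compare duplex melting with and without the protein before blaming a collision, because a stabilized duplex also delays CMG.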